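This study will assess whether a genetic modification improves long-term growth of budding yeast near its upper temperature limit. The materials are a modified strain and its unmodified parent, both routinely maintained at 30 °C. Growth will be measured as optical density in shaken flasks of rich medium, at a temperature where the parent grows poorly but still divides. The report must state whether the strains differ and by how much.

The primary outcome will be 24-hour OD600 after growth has stabilised under daily transfer. The first culture after the temperature shift is unsuitable for this purpose, since strains that later separate can appear equal for a day or two. Evidence on the length of that delay is limited, so it will be read from a plot of every passage.

Five colonies per strain will found separate lineages. Each will be inoculated at OD600 0.1 into 20 mL of YPD and shaken at 200 rpm, within 0.5 °C of the test temperature. Every 24 hours it will be measured and restarted, using a transfer volume of 0.1 × final volume / measured OD600. Seven passages will be completed regardless of early results. Continued drift in either strain will prompt an extension, and p values will play no part in that decision.

Because successive passages are dependent, each lineage will contribute one value, its mean over the final three, to a two-sided Welch's t-test. An abrupt rise in a single lineage will be treated as a possible mutation and checked with independent transformants. A matching series at 30 °C will show whether any advantage is specific to heat.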